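Smoothing a brain scan is meant to suppress noise by averaging neighbouring points. A version that respects anatomical boundaries averages fewer of them at the same nominal width. On a score that penalises blurring, it can come first for that reason alone, while anatomy takes the credit.

Food scientists face a related problem when they squash legume gels to judge the protein network. Heat-set gels made with calcium can test softer, probably because they contain enlarged air pockets, and the network takes the blame. Each number has two contributors but is read as having one.

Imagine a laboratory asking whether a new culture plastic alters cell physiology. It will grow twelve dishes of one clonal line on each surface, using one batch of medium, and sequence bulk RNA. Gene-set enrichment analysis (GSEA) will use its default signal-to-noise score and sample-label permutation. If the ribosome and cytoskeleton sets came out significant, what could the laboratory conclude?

Here again, two things feed one number: the size of a change and the steadiness of its measurement. Groups with steadily measured members can therefore stand out without responding more. Read count is the hidden contributor, corresponding to the amount of averaging or of air. It matters when dispersion, the variation beyond counting noise, is low. At a very low dispersion of 0.001, a doubling scores about 3 at 100 reads and 10 at 10,000. Permuting labels removes such extremes from the baseline, so both sets might owe their significance to a handful of abundant genes.

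Before claiming either pathway, the laboratory should estimate dispersions with edgeR, plot score spread against count, and see which genes drive each hit. If the spread grows steadily with count, it should prefer preranked GSEA on all expressed genes, with gene-set permutation and the rank-only classic statistic. That test can overrate correlated genes, so key findings also need a correlation-aware test such as camera.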